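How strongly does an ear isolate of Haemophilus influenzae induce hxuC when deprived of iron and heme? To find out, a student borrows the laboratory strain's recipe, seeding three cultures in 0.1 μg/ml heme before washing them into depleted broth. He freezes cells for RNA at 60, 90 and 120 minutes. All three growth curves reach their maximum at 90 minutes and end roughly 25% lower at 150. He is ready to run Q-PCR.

A colony shows that a cell could recover on rich agar, whereas RNA reflects its condition in the flask. A cell running out of heme may still recover, so counts can lag behind the trouble. Hence even a small late loss makes earlier samples suspect, and RNA from the maximum may already be too variable to quantify.

Since reserves come from the seed, he should correct that step, trying about 2 μg/ml heme. He can trust hxuC induction once viability lasts through 150 minutes and independent cultures agree in total RNA and transcript yield at every harvest.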